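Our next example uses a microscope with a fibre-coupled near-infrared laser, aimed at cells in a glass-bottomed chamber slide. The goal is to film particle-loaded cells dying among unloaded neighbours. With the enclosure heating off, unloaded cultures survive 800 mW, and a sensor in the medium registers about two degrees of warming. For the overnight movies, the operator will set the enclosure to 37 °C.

Laser tolerance depends on starting temperature, and warming cultures to 37 °C can lower it some three- to fivefold. The sensor may miss hotter cells within the beam, so a negligible calculated heat dose guarantees nothing. Plan on 800 mW hurting the neighbours too.

With the enclosure warm, illuminate separate particle-free chambers at 80, 160, 240, 320 and 400 mW. Count surviving cells in the exposed fields tomorrow against unilluminated chambers, then film below the first loss. Let those counts decide, because the rough factor is unverified for these optics.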